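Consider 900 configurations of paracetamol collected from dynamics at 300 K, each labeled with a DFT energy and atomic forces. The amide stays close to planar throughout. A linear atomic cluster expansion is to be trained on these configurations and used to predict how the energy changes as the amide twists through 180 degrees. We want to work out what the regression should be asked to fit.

Write the model as

E(R) = Σ_Z N_Z ε_Z + Σ_k c_k B_k(R),

where N_Z counts atoms of element Z, ε_Z is their one-body energy, and every interaction function B_k vanishes for separated atoms.

All frames share one composition, so the first sum is a constant, C. Forces are blind to C, and across the narrow thermal region the interactions can nearly mimic a constant. The data thus barely determine C.

That mimicry fails elsewhere, since at separation E = C. Changing C and refitting therefore changes the surface's shape.

Choosing C as the mean energy puts free atoms level with paracetamol. This slightly eases interpolation but can let the twisted amide fall in energy.

The correct limit requires ε_Z = E0(Z), the isolated atom's energy in its ground spin state with identical DFT settings. Hence we fit

Σ_k c_k B_k = E_DFT − Σ_Z N_Z E0(Z)

jointly with forces, uncentered and without an intercept. The interactions must now build a well several eV deep per atom.

This plausibly makes energies rise away from the data, but does not prove it, so test the twist against DFT.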